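Read hastily, a clean peak in a lake-water analysis gives the concentration of one algal toxin variant. Yet isomers can share its mass, retention time and routinely monitored fragments, and so swell the figure. Relatives get counted together until someone measures a feature on which they differ.

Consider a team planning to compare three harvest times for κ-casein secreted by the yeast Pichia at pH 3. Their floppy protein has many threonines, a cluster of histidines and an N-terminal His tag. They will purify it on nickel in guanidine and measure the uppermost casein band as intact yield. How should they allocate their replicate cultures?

Every replicate would rely on one signal meaning one molecule, and repetition cannot expose a relative that gives the same signal. The band, like the toxin peak, may include other forms. Yeast enzymes clip floppy chains, and sugars attached to serines and threonines slow the pieces. The winning harvest could simply be the richest in fragments.

Clipped casein can run far above the whole chain's calculated mass. It can even stick to nickel without its tag, probably through its own histidines. The first cultures should therefore go to a pilot at each harvest time, with tag and casein blots, Edman sequencing to read where each major band begins, and a C-terminally tagged version to check the end. Replicate once a band has evidence for both ends.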